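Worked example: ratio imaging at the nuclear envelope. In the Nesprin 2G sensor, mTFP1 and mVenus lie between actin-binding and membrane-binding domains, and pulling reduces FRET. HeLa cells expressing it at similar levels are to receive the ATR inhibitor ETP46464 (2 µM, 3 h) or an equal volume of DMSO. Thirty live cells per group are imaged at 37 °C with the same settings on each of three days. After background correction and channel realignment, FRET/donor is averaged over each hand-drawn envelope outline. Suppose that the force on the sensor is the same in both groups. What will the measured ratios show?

A sensor molecule in a treated cell spends three hours anchored at the outer nuclear membrane while ATR is inhibited around it. The cell may change its chromatin or nuclear shape, but any effect transmitted through tension is excluded by the supposition. A ratio difference would need another route to the fluorophores or their detection.

One route is the age of the sensor pool. ETP46464 also inhibits mTOR, so translation may slow, leaving fewer new molecules with only one mature fluorophore. Both proteins mature fairly quickly, however, and most sensor present at imaging will be many hours old. Only a small part of the pool is affected, so any shift should be slight.

Another is the local environment. Venus can be dimmed by acidification, as might occur in dying cells, but the fluorophores face buffered cytosol and this brief treatment should leave HeLa cells healthy. Both groups experience the same solvent, transfer, temperature and illumination. Fluorescence from the compound would have to be appreciable under blue donor excitation and concentrated at the envelope to survive background correction, and nothing given suggests that.

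A third is geometry. A more folded envelope could put more membrane, or some unloaded sensor from adjacent endoplasmic reticulum, inside the outline. Extra membrane raises both channels together and largely cancels. Contamination would matter only if the unloaded share changed substantially between groups, which is unlikely with similar expression and outlines following a clear rim. Donor bleed-through raises the absolute ratio, but by the same amount in both groups.

The measured ratios should therefore be essentially the same in inhibitor-treated and DMSO cells, with overlapping distributions and small day-to-day shifts shared by both groups. No systematic rise or fall is expected when the force is unchanged.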